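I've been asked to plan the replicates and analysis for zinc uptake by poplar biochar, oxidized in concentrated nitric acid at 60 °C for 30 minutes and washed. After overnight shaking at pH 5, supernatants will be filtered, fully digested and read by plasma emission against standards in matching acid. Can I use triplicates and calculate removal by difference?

I'm inferring uptake from a liquid that has touched a heavily treated solid. If something escaping the solid suppressed the signal, replicates would merely repeat the bias. That can happen in dye assays with such char, where leached fragments apparently bind the dye and red-shift it about 35 nm. No char-only blank fixes that, and percentages must await spectral checks.

But that interference needs a molecular absorption band and intact fragments to disturb it. Digestion destroys the fragments, and the plasma measures zinc whatever it was bound to before.

I'll run triplicates with the ordinary blanks and char-free controls, calculate 100 × (control − residual)/control, and report the mean and standard deviation.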